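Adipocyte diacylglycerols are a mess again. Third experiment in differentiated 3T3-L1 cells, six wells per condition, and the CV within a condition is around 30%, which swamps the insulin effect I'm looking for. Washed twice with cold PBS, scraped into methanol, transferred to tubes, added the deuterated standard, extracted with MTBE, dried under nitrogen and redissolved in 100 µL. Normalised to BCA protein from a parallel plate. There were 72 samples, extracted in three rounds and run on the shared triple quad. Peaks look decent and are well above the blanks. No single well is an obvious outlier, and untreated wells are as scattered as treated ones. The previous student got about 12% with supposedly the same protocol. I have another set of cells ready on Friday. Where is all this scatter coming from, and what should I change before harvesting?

My best bet is uneven recovery during scraping and transfer. Your standard goes in after that step and your protein comes from another plate, so neither corrects for lost cells or differences between wells.

Before Friday, plot the existing results and standard areas by extraction round and injection order, then inject one pooled extract six times. A CV above about 10% points to the measurement, steps between rounds point to extraction, and scatter within rounds despite tight reinjections points to the wells or harvest.

These are the causes I would tackle, likeliest first.

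1. Harvest losses vary. Adipocytes detach easily, so wash gently, one plate at a time on ice, and immediately add cold methanol already containing the standard. Scrape, rinse with more methanol and combine. Dry the protein pellet left after MTBE extraction, dissolve it in 0.1 M NaOH with 1% SDS, and run the BCA on that.

2. Differentiation is patchy. Photograph the wells, exclude poor ones before treatment and spread conditions across plates. Compare passage number and serum lot with the previous student's, and thaw an earlier passage if fewer than about 80% of cells have droplets.

3. Extraction or redissolving varies. Balance conditions across rounds and remove tubes as soon as they are dry. So much triglyceride may not dissolve in 100 µL, especially in methanol, so try 300 µL of an isopropanol-rich solvent and check peak shape.

4. The measurement is inconsistent. Check that a fivefold dilution gives the same ratio to standard. Keep extracts cold and integrate consistently, because 1,2-diacylglycerols gradually convert to the 1,3 form.

On Friday, also pool a few spare lysates and split them into six extractions. If those agree while individual wells still scatter, concentrate on the culture and harvest, and ask the previous student to talk you through exactly what they did.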